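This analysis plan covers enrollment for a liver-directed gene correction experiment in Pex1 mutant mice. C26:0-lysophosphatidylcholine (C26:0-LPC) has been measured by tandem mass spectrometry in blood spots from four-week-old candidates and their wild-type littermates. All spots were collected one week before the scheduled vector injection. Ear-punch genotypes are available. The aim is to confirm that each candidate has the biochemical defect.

We will read elevated C26:0-LPC as evidence of peroxisomal dysfunction in the usual way. The marker can mislead after liver correction, when it may remain high although total hepatic C26:0 and histology recover. These spots precede any treatment, so its diagnostic meaning is intact. We will establish a reference interval from wild-type littermates run in the same batch and enroll genotyped mutants whose values exceed its upper limit. Any disagreement between genotype and lipid result will prompt a repeat of both tests before randomization.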